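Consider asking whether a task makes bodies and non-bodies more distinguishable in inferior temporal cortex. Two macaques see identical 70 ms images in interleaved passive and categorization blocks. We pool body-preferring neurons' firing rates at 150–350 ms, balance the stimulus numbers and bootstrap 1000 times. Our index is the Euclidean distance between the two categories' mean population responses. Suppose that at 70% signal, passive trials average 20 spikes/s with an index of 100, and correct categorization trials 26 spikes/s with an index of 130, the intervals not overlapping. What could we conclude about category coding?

Euclidean distance scales directly with firing rate. If we multiply every neuron's response by the same factor, the distance between category means grows by that factor, even though no neuron has changed its relative preference. The index also ignores trial-to-trial variability, which helps determine whether two categories can be told apart.

Here the rate rises from 20 to 26 spikes/s, a factor of 1.3, and the index rises from 100 to 130, also a factor of 1.3. A uniform gain would therefore account for the whole effect. The separate bootstrap intervals tell us that the increase is reliable, but say nothing about its cause.

We can conclude that responses are larger on correct categorization trials, but we have no evidence of sharper category selectivity. Gain could still improve discriminability if noise grows more slowly than the signal, as with Poisson-like firing. To find out, we would compare cross-validated decoding or a noise-normalized distance, including error trials, and then repeat the comparison after thinning active-trial spikes to match passive rates.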